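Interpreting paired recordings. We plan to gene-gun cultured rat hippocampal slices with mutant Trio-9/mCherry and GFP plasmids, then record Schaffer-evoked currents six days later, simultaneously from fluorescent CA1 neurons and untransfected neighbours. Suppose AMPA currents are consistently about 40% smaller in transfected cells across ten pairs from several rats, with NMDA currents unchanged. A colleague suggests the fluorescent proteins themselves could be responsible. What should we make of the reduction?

Your colleague is right that the two cells differ in more than Trio, since only one carries fluorescent proteins and has been hit by a gold particle. The question is whether that could remove 40% of the AMPA current while sparing the NMDA current.

GFP and mCherry can stress cells at very high expression, but they are generally well tolerated over six days, and biolistic marker expression ordinarily leaves CA1 synaptic currents comparable to those of neighbours. If the markers or the bombardment were damaging dendrites or eliminating synapses, you would expect NMDA currents to fall too, probably alongside changes in input resistance or holding current. To explain your result, they would need a large, consistent and selective action on AMPA transmission, which is unlikely. Trio, by contrast, regulates Rac1 and spine actin, giving it a direct route to synaptic AMPA receptors.

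A recording bias is also worth considering, because higher series resistance attenuates fast AMPA currents more than slow NMDA currents. However, it would have to be substantially and consistently worse in the transfected cells, which your existing access measurements will show. The shared stimulus and preserved NMDA response also argue against weaker afferent recruitment or reduced glutamate release.

I would read this as a real, cell-autonomous reduction in AMPA receptor-mediated transmission caused by expressing mutant Trio-9, most likely through fewer functional synaptic AMPA receptors. Marker-only pairs would document the baseline, and I would expect them to show no appreciable difference, so the interpretation need not wait for them. Because endogenous Trio is still present, the result is consistent with a dominant-negative action. Attributing it specifically to the mutation would take the same comparison with wild-type Trio-9.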